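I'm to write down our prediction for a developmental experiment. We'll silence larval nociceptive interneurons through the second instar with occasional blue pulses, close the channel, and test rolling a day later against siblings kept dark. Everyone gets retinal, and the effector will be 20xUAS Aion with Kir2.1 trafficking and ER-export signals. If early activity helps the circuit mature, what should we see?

We mean to confine a perturbation to one time window, yet the protein responsible will be plentiful and efficiently exported both inside and outside that window. Light controls only its gating. Anything it does merely by being there, perhaps leaking a little or crowding the cell's protein-handling machinery, carries on regardless and in every group.

I'd like to predict normal rolling in dark siblings and poor rolling in pulsed ones. But this Aion construct impairs behavior without activation in these very cells, so I should expect the dark siblings to be abnormal too. That could narrow the gap, and we might decide that early activity hardly matters. Even a significant gap wouldn't show that the reference group was healthy.

I'll recommend switching to 5xUAS Aion, which is sufficient for inhibition here, while verifying that silencing lasts between our pulses. I won't extend that to every opsin, because enhanced KCR1 can leave unlit behavior intact and starts at its validated 20xUAS. We also need driver-only and effector-only larvae to judge the retinal-fed dark siblings against. If those siblings are off, I'll check the incubator and bench for stray light, apply 595 nm light and score again. If they're still off, expression has to come down before we begin the developmental series.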